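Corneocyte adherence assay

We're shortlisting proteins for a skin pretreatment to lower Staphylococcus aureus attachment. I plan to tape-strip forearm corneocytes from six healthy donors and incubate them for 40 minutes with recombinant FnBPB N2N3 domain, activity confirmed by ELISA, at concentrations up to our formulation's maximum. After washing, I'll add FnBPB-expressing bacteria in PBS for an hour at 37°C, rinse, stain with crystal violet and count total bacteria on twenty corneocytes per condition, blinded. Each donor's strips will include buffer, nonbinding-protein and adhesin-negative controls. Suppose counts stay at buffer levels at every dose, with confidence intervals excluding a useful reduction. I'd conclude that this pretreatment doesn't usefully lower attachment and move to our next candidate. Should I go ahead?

The recombinant domain should work by occupying corneocyte ligands, such as loricrin, before bacterial FnBPB reaches them, so I am asking what could keep counts flat even if the pretreatment were useful.

One possibility is that the protein blocks its sites while bacteria attach through ClfB or other adhesins. That would undermine a claim that FnBPB plays no part in adherence. Your claim, though, is only that this pretreatment fails to lower attachment usefully, and a blocker that bacteria bypass has failed in exactly that sense. The adhesin-negative control will help show how much attachment was available to block.

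The protein might also come off during washing or the hour with bacteria, whose many adhesins give them an avidity advantage. ELISA activity does not guarantee lasting occupancy on corneocytes. Yet a skin pretreatment has to stay bound after application, so keeping it in the bacterial suspension would test a more forgiving use. An inactive batch is unlikely given the ELISA, and doses above the formulation's maximum would not help you.

Crystal violet also stains resident bacteria, which could dilute a real reduction in total counts. Healthy forearm skin is usually sparsely colonised, however, and each donor's adhesin-negative strips put an upper limit on that background. They would also expose an assay dominated by nonspecific sticking. Healthy corneocytes may present ligands differently from eczematous ones, but you have made no claim about diseased skin.

I would go ahead as planned. With the controls behaving and the intervals excluding a useful reduction at every feasible dose, I am fairly confident that the risk of discarding a useful pretreatment is low, and I would move to the next candidate.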